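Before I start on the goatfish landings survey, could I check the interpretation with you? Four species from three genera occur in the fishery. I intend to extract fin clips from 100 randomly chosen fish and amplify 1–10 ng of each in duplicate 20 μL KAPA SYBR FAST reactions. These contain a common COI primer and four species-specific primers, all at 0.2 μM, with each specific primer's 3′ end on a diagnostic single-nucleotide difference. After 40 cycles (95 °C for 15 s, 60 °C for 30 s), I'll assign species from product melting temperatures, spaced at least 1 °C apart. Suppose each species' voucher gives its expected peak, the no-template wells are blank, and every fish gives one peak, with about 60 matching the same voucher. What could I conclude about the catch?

Taq-type polymerases extend a matched 3′ end much more readily than a mismatched one, so in each well the primer that fits the fish should get a large head start. SYBR then reports the melting temperature of whichever product accumulates, and that identifies the primer.

A single mismatch doesn't block extension completely, so I'd ask whether the wrong primer could catch up over 40 cycles. But it is competing with a perfectly matched primer for the same common primer and reagents, and your vouchers test exactly that competition. Each gives its own expected peak, and no fish gives a second one. The 1 °C spacing is fairly close, but replicate melts under the same conditions usually agree within a few tenths of a degree, and an occasional substitution within a species would typically shift the peak by a similarly small amount. With duplicates and clean blanks, I'd trust the assignments.

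So you could conclude that this species is the most common goatfish in the landings you sampled, at about 60% by number. For 100 independently chosen fish, the 95% confidence interval is roughly 50–70%, so it is very probably the majority, though the lower limit sits close to half. The remaining 40 or so divide among the other species according to their peaks, and any species you don't find is probably below about 3% of those landings.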